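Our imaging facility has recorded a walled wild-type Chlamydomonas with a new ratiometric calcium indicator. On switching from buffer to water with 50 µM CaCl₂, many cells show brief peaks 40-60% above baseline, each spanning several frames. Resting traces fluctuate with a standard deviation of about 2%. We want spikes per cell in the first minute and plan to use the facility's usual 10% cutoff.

Model each normalized trace as x(t) = R(t)/R₀(t) = 1 + s(t) + e(t), where R is the measured ratio, R₀ its baseline, s the calcium signal and e the noise. A useful cutoff h must sit well above the noise standard deviation σ and well below the spike amplitude A.

This fails when A is smaller than h. With Oregon Green BAPTA and Texas Red dextrans, for example, spikes of about 6% call for a cutoff near 3%. The signal can also be missing altogether in wall-deficient cells or after mild dilution. Your cells are walled, the shock is strong, and A is at least 0.40.

With h = 0.10 and σ = 0.02, the cutoff stands h/σ = 5 standard deviations above baseline, while the smallest peaks reach four times the cutoff. The usual setting therefore separates signal from noise comfortably.

Go ahead and count each excursion above x = 1.10 once during the first sixty seconds. Divide the total by the number of cells imaged, and report the resting event rate beside it.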